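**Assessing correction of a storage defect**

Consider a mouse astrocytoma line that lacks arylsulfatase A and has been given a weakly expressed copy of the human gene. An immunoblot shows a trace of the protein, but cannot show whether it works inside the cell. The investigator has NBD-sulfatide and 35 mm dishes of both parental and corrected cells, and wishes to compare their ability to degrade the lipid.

Sensitivity depends on getting enough substrate in and finding the products afterward. Because sulfatide is anionic, a DNA transfection reagent can carry it. For each dish, dissolve 5 nmol in 1.5 µL methanol, add 1.5 µL FuGENE HD, and transfer to the culture medium. Expect roughly three to four times the uptake obtained with conventional albumin complexes, but confirm this thinly supported estimate with parallel dishes. Wash after 6 hours and chase for 18. Then analyze the chase medium by C18 extraction and thin-layer chromatography. Cells release most labeled products, so their extracts alone underestimate degradation.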